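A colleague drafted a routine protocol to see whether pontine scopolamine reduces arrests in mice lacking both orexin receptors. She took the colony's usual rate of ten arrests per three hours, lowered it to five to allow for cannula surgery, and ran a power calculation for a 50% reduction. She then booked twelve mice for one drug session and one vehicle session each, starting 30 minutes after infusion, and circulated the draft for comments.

Review: The allowance for surgery is probably far too small. Unlike intraperitoneal saline, a pontine implant with a recent vehicle infusion can cut arrests by roughly 95%. Plan on 0.5 per session, with most control recordings empty. Twelve mice could expose a large rise, but the proposed reduction would need about a hundred. Because support for this estimate is limited, measure pilot animals preoperatively, after recovery and after vehicle. Test scopolamine only once the vehicle rate is high enough to fall measurably. Longer recovery and palatable food are untested ways to try raising it.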